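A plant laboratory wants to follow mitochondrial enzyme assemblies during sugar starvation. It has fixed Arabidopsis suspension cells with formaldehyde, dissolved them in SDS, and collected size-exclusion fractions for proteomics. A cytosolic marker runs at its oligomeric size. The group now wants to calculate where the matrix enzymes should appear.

Summing subunit masses is customary, but assumes that the subunits remain attached. SDS breaks noncovalent contacts, so each protein travels with only its covalently linked partners. Therefore R = apparent mass / monomer mass, calibrated in SDS, approaches one without links, whatever the original assembly. Links form locally, so cytosolic success cannot establish matrix success. It follows that R must first be measured for a known complex in each compartment. If R is near one but the complex survives native separation, use native data. Human matrix complexes can fail this way, but plants need their own check.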